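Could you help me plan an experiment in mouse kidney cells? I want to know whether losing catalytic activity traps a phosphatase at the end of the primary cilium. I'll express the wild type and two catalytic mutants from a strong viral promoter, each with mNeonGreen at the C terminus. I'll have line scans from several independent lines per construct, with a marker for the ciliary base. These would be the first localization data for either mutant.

A hasty result would say that inactivity traps the phosphatase, when the images could show only that the mutant mNeonGreen fusions accumulate. An overproduced mutant can change its distribution with the tag even though the wild type does not. Two alleles and several lines would show reproducibility, but every one carries the same label.

This behavior is known qualitatively from one N-terminally tagged ciliary kinase mutant in Tetrahymena. Whether it extends to your phosphatase is not established, so check as follows.

1. Rebuild the wild type and each mutant you intend to interpret with an unrelated monomeric protein, such as mCherry. This matters more than adding lines. Use the same promoter, linker, C-terminal position and parental cells.
2. Assay the new wild-type fusion to confirm that it retains phosphatase activity.
3. Select lines with similar amounts of fusion protein. Raw green and red brightness are not comparable measures of amount, and unequal expression could itself explain a disagreement.
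4. Image each mutant and the wild type under both tags in the same session.
5. Plot intensity from your base marker to the tip. Ask under each tag how the mutant differs from its wild type. Treat tip enrichment, shaft signal and basal signal as separate findings.

If both tags give the accumulation, a peculiarity of one is unlikely, and you can pursue trafficking while noting that overproduction may contribute.

If only one does at similar expression, describe it as tag-dependent. Either label could be the misleading one. First try antibody staining of the untagged mutant at that level, with phosphatase-null cells as a control, because background staining sometimes marks ciliary tips.

Write the paper around the differences that hold with both labels, and leave trapping out unless the accumulation is among them or the untagged protein confirms it.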